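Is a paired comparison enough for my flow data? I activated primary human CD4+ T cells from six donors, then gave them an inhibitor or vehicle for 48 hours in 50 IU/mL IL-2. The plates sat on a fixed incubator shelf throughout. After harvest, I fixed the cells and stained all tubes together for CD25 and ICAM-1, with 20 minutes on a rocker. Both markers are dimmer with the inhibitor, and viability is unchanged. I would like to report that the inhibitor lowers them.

Yes, it is. Motion becomes a concern when activated CD4+ cells are agitated for days in culture, which can lower CD25 and ICAM-1 despite added IL-2. Labs' findings on that are mixed, so anyone culturing that way should check against static wells. Your cells grew undisturbed and met the rocker only after fixation, when their activation could no longer change. Calculate log2(inhibitor / vehicle) from each donor's median intensities, test those values against zero for each marker, and report the decrease with its confidence interval.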